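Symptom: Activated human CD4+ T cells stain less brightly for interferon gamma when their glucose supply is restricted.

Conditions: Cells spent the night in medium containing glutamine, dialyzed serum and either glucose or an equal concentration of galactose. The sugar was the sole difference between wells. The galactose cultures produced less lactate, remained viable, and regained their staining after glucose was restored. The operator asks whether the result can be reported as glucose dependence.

Assessment: The usual interpretation holds. Misattribution is a concern with transporter inhibitors such as WZB117, which can cut oxygen use even at nonlethal doses that leave glycolysis running. Published findings conflict, so verify both rates whenever you use those compounds. These wells received no transporter inhibitor, which excludes that explanation.

Action: Gate on live cells and compare staining in the glucose, galactose and restored cultures for each donor. Report that full interferon gamma production depends on glucose in this medium.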